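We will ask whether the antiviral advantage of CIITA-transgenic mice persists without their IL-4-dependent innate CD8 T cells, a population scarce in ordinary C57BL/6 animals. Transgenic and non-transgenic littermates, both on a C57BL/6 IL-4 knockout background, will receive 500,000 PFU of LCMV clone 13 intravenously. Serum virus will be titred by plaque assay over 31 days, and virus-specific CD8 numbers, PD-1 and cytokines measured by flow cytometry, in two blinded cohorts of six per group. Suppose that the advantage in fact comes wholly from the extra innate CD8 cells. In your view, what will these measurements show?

Without IL-4, the transgenic mice should fail to develop their extra innate CD8 cells, leaving both groups with few. IL-4 loss may affect antiviral immunity in other ways, but the littermates share that deficiency, so those effects should largely cancel.

The transgene's other consequences do not cancel, including MHC class II on T cells and altered CD4 selection. However, these would have to affect viral control independently, and the premise assigns the whole advantage to innate CD8 cells. Residual innate cells are also unlikely to matter, given their dependence on IL-4.

A further concern is that 500,000 PFU is below the customary two million for persistent infection, so earlier clearance could compress late differences. Both groups would have to clear almost immediately to hide an advantage across the whole time course, which is unlikely with intravenous clone 13.

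The measurements should therefore show the advantage disappearing. Serum titres should follow overlapping curves through day 31, with similar virus-specific CD8 numbers, similarly raised PD-1 while virus persists, and comparable cytokine production. The transgenic mice should resemble their knockout littermates. Set against the advantage in IL-4-sufficient mice at this dose, that would support the innate CD8 explanation, although it directly demonstrates only IL-4 dependence.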